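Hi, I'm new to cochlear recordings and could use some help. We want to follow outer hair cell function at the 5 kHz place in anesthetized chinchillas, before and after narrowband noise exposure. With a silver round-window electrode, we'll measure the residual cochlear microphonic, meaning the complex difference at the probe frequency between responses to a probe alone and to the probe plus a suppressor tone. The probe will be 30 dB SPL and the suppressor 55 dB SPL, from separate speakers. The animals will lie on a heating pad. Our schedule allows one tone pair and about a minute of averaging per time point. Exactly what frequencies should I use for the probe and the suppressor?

My first instinct is to put the probe at 5 kHz with the suppressor close beside it, since a quiet tone peaks at its own place. That assumes the hair cells responding most strongly are the ones the electrode sees best. But the round window records a weighted complex sum of currents, and near the travelling-wave peak the phase rotates rapidly with distance. Neighbouring contributions largely cancel, so I could get a respectable residual that reflects interference, more basal cells or a reflected wave driving the base. Damage might even enlarge it by spoiling the cancellation.

That objection holds up, so I want the cells at the 5 kHz place driven nearly in phase. A probe about an octave lower does this, because its wave is still long as it passes through. The suppressor then selects the location by partly saturating transduction around its own peak, and the subtraction recovers the probe current lost there. Local damage should reduce both the available current and the suppressor's amplified drive, shrinking the residual.

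Would the suppressor be local enough? At 55 dB SPL its excitation spreads somewhat basally but should remain concentrated near 5 kHz, with little reaching the probe's more apical peak. Signal size is less certain, since a 30 dB probe drives these cells weakly, although coherent summation and a minute of round-window averaging work in my favour.

I don't want the probe much lower, because phase-locked neural potentials increasingly contaminate the microphonic below about 2 kHz. I also want to avoid an exact octave, where the difference tone would land on the probe frequency. Using 2.4 kHz puts that product at 2.6 kHz, which is easily resolved. Separate speakers limit instrumental intermodulation, and the heating pad limits thermal drift.

Use a 2.4 kHz probe at 30 dB SPL and a 5.0 kHz suppressor at 55 dB SPL. I am fairly confident this will track outer hair cells around the 5 kHz place, though the exact probe frequency is a judgement. A small residual is the main risk, so confirm that each animal's baseline stands well above the noise floor before exposure.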